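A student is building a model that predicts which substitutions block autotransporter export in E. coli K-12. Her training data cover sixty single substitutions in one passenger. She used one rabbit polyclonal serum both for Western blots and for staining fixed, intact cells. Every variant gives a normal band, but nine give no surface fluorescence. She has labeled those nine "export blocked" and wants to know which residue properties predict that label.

The same serum saw denatured protein on the blots but folded, fixed protein on the cells. Roughly:

Band intensity ∝ amount made.

Surface signal ∝ amount made × fraction exported × epitope accessibility.

Dividing signal by band intensity leaves fraction exported × accessibility, so darkness could come from either factor. Even a polyclonal serum may recognize few epitopes on a folded passenger, and one substitution can apparently hide them all while export and function continue. How often is unknown, so her model could be learning antibody recognition.

Separating the factors requires a measurement independent of those surface epitopes. She should relabel the nine "not detected by this antibody" and treat unfixed cells (10^9/mL) with 20 µg/mL proteinase K at 37°C, long enough to remove wild-type passenger while sparing a protease-sensitive periplasmic control. After stopping digestion, she blots beside untreated cells. Denaturation makes her serum usable, and band loss means export. Surface staining of a distant triple FLAG tag provides confirmation.

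"Export blocked" requires an expressed passenger that is digested only after permeabilization, with no surface tag staining or shedding. Conflicting cases stay out of training.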